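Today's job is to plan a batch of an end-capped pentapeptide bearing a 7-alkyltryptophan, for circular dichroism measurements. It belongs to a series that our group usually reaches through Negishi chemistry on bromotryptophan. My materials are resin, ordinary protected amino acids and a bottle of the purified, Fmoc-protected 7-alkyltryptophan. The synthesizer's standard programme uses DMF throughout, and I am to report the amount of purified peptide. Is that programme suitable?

DMF catches my eye because capped 7-bromotryptophan pentapeptides dissolve poorly in it and often give little Negishi product. For those couplings, with methionine-free sequences, I would use anhydrous DMSO.

But my building block already carries its alkyl group. I am only making amide bonds on resin, so there is no bromopeptide to dissolve, no organozinc to form and no palladium to coordinate. None of the possible reasons for that solvent change applies. I will run the standard programme in DMF, then cleave, purify and quantify the peptide as usual.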